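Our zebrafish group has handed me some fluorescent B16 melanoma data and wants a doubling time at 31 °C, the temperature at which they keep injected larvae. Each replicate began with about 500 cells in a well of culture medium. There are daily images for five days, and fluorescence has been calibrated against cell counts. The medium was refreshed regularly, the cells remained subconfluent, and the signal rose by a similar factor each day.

Is one fitted rate enough? I would distrust it for cells injected into larval yolk. There a graft may expand, stall, or shrink, and B16 can rise and then drop at about 5 to 6 days post-fertilization, apparently because the host rejects it. One slope would then mix growth with loss.

These cells were in culture wells, though. They had no yolk around them and no host to reject them, and the daily readings show steady multiplication. The standard exponential fit is appropriate.

I will subtract background and fit ln F(t) = a + kt for each well, where F is total fluorescence and t is time in days. After a routine look at the residuals, I will calculate doubling time as ln(2)/k and summarize it across independent cultures with its uncertainty.

I will label the answer as the population doubling time in culture at 31 °C. Outcomes in fish are inconsistent between labs, so anyone wanting a rate in larvae should measure it there. For this request, I can go ahead and fit.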